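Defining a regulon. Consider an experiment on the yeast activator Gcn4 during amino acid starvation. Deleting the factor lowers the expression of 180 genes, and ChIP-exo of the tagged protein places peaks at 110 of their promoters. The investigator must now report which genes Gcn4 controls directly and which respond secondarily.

Keep every responsive gene with a proximal Gcn4 motif as a candidate direct target, even without a peak. ChIP can overlook many occupied sites, sometimes a third, including sites beside transcription starts. Rates are poorly known for most factors, so check your recovery of independently established targets. Consult another good ChIP dataset, which may fill many gaps, although two negatives do not exclude binding. Settle remaining candidates without crosslinking or antibodies, using motif mutation or UV damage footprinting. Reserve "likely indirect" for genes with neither peak nor motif.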